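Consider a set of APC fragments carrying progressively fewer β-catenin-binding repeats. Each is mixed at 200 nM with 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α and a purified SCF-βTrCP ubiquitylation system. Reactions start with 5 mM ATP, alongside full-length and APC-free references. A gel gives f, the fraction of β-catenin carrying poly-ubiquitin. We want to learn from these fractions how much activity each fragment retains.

Ubiquitylation follows phosphorylation, so take a simplified model in which f = 1 − exp(−kt). Let k equal b without APC and a with full-length APC. The observed stimulation is then

R = [1 − exp(−at)]/[1 − exp(−bt)].

The numerator cannot exceed one. Fully active AXIN1-bound kinases make the denominator large, and once it reaches one half, R cannot exceed two. All the fragments crowd into that range.

We therefore need to shrink bt. Partial GSK3 inhibition does this while suppressing APC-containing reactions less, allowing roughly sixfold stimulation. Earlier sampling might also work, but is unproven for this readout.

Accordingly, put about 5 µM CHIR-99021 into every comparison reaction before ATP, and quench at 30 minutes. Because this optimum is thinly established, first test both references across 0 to 20 µM with matched DMSO. Maximize R while keeping its denominator measurable and some substrate unconverted. The inhibitor competes with ATP, so retitrate if ATP or kinase levels change.

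Finally, rescale between the references: activity = [f(fragment) − f(no APC)]/[f(full length) − f(no APC)]. Average three independent experiments.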